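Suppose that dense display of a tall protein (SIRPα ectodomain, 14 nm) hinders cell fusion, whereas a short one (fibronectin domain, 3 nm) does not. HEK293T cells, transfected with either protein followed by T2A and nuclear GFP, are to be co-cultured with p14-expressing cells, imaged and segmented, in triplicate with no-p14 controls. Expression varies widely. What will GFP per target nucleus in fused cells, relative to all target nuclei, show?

The obvious reading is that fusion will select the dimmer SIRPα cells. Bright cells display more of the tall protein and tend to remain unfused, whereas cells carrying the short fibronectin domain should fuse regardless of brightness.

This depends on GFP reporting surface display, although the two proteins separate at T2A and travel to different places. To erase the pattern, brightness would have to be nearly unrelated to surface density. That is unlikely, because both proteins are translated from the same mRNA in approximately fixed proportion, and transfected cells commonly differ in expression by tenfold to a hundredfold or more. Differences in trafficking and turnover add scatter, and export may level off in the brightest cells, but bright cells will still generally display more than dim ones. Each construct is also compared with its own population, so the two need not deliver the same amount of surface protein per unit of GFP.

Since fused cells share their contents, calculate the value by summing GFP over the whole syncytium and dividing by the number of target nuclei it contains. The no-p14 controls establish how often cells are scored as fused without the fusogen.

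The expected reading holds. GFP per target nucleus in fused cells, relative to all target nuclei, will be below 1 for SIRPα and near 1 for the fibronectin domain, reflecting the exclusion of cells densely coated with the tall protein from fusion.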